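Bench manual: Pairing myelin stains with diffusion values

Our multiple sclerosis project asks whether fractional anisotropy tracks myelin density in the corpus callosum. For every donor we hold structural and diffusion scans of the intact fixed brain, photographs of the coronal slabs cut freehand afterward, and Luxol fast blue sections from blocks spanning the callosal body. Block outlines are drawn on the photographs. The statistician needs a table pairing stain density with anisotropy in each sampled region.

Register each photograph once per hemisphere and blend the results before extracting any values. The halves probably slip lengthwise as the fissure gapes or narrows, so one smooth surface can pair a stain with the wrong voxels.

1. Build left and right 3D MRI masks, so each side finds its own depth.
2. For each, minimize the distance between modality independent neighborhood descriptors, which tolerate unlike contrasts. Fit rigid, affine and then in-plane transformations, the last using about 32 control points with Gaussian interpolation.
3. Finish by moving those points in all three directions jointly, permitting at least 7 mm in depth. In-plane warping alone merely distorts the wrong anatomy.
4. Compute T = wT_left + (1 − w)T_right, tapering w from one to zero across the midline, so the block has no seam.
5. Check gray-white contours, folding and independent landmarks, because blending has only visual support and the taper is untested.
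6. Refine each section linearly against MRI within about 2 mm of depth, since it lay beneath the face. Then read out anisotropy.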